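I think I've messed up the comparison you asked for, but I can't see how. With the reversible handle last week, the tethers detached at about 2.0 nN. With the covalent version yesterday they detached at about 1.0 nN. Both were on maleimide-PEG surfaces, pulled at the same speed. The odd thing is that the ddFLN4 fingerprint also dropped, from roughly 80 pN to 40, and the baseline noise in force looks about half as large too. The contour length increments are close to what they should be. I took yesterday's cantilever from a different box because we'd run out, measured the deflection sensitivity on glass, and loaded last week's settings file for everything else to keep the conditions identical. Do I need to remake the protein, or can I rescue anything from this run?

You can almost certainly rescue the run without remaking the protein. The settings file probably loaded last week's spring constant for a lever about twice as stiff. That halves the rupture force, fingerprint and noise together while leaving lengths correct.

1. Run a thermal calibration on yesterday's cantilever, or use a saved spectrum, with yesterday's sensitivity.
2. Multiply all forces by the true spring constant divided by the loaded one, then refit. Expect about 80 pN and 2 nN.
3. If the lever is gone, scale to last week's ddFLN4 force and label the results as internally calibrated.

The two handles probably detach at similar forces. Compare them at corrected loading rates, since a stiffer lever loads somewhat faster, and recalibrate after loading settings in future.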